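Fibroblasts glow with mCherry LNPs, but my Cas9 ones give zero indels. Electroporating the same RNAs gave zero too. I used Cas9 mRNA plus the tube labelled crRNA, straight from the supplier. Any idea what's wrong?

You're probably missing tracrRNA. Cas9 cannot cut with crRNA alone, which would explain why both delivery methods failed.

1. Check the datasheet, then order matching tracrRNA or a chemically modified sgRNA with the same spacer. I'd choose sgRNA, since it usually survives better while Cas9 is being translated.
2. If using tracrRNA, mix it equimolar with crRNA, heat at 95°C for five minutes and cool to room temperature before adding mRNA.
3. Electroporate first, including a validated control guide, and measure indels at 72 hours.
4. Once that works, remake the LNPs at 1:1 mRNA:guide by mass.

If only the control edits, redesign your guide. If neither does, try fresh Cas9 mRNA or Cas9 protein and check your assay on known edited DNA.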